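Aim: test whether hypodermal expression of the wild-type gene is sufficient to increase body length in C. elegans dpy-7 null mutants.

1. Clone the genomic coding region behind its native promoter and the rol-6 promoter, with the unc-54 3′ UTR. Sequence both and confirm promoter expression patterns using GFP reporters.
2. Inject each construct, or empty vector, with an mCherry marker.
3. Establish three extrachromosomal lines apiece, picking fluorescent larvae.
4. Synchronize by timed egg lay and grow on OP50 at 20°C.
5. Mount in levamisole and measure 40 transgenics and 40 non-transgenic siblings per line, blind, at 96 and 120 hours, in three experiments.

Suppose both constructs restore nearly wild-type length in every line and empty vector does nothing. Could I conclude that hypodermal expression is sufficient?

Sufficiency requires that product made in the hypodermis restores length, so I am looking for another way this result could arise. Dosage comes to mind first. Arrays carry roughly tens to hundreds of copies, and too much of one collagen can disturb cuticle assembly. That would tend to leave worms short or rolling, however, and would hardly mimic nearly normal length in every line.

Timing could also matter, because collagens are expressed in waves within larval stages lasting roughly eight to twelve hours, and dpy-7 peaks a few hours before rol-6. A mismatch might have explained failed rescue, but success implies that enough protein arrived in time. Mosaic loss of the array would likewise weaken rescue, and much of the hypodermis is one syncytium whose more than one hundred nuclei share their products.

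Could growth rate explain the difference? At 20°C, worms reach adulthood roughly 65 to 70 hours after laying, so both measurements fall well after the final molt. A delay of several hours is too small to account for the gap between dumpy and nearly normal adults at both ages. Levamisole shortens worms somewhat, but siblings receive the same treatment, and the empty vector covers effects of the marker and of carrying an array.

The strongest alternative is leaky expression elsewhere, since arrays with the unc-54 3′ UTR can show some intestinal activity. Yet DPY-7 is a structural collagen, needed in bulk and secreted apically into the cuticle by the cells directly beneath it. A trace made in the gut has no plausible route into that layer. Two promoters with confirmed hypodermal patterns make this explanation less likely still.

I would go ahead as planned and, given those results, conclude that hypodermal expression is sufficient to restore nearly wild-type length in dpy-7 null mutants. I am quite confident, because the realistic risks would mostly hide a rescue, and the risk of their creating one is small.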